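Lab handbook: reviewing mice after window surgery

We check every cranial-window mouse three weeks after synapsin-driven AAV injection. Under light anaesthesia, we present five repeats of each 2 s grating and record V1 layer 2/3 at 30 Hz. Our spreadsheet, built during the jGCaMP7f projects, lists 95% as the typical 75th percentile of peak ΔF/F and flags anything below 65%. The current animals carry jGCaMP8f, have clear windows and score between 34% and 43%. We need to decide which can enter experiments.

The spreadsheet's limits belong to jGCaMP7f, whose grating peaks at 30 Hz are about two and a half times those of jGCaMP8f. These scores are about what healthy mice should give.

1. Confirm that the analysis matches, since processing changes amplitudes. Subtract 0.7 times neuropil, use the 0.7 s before onset as F0, and take peak (F − F0)/F0 at the preferred grating.
2. Reset the expected score to 95% × 0.4 = 38%. Use 0.85 for jGCaMP8m or 1.9 for jGCaMP8s. All three beat jGCaMP7f on single spikes, but brief peaks escape 33 ms sampling, and fast decay probably limits build-up during trains.
3. Select cells by ANOVA for an evoked increase (one-way, P < 0.01), because an old ΔF/F floor discards real responders.
4. Retire the 65% flag and derive limits from individual healthy jGCaMP8f controls. The ratios are thinly supported and say nothing about variation between mice.
5. Remeasure the ratios for other stimuli, frame rates or preparations, because they depend on firing pattern and sampling.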